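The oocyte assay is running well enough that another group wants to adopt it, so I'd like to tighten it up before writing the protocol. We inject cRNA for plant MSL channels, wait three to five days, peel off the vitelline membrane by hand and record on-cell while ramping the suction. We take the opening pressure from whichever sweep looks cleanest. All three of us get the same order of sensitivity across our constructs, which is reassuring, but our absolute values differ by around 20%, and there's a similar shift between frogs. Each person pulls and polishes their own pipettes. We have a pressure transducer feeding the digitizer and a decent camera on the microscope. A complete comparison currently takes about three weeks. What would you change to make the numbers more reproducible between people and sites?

I'd standardize sweep selection and pipettes first, then normalize to a reference construct. Patch geometry alone could explain 20%.

- Replace the cleanest sweep with the median of three ramps at fixed positions, using a scripted threshold and preset exclusions. Try this on existing recordings first, choosing positions where threshold and waveform have settled. Early, flickery MscL responses in mammalian cells can mask differences between variants, though this may not apply to your oocytes.
- Fix the glass, polishing, resistance (within 10%), voltage, ramp rate and day after injection.
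- Record five or more reference patches per frog and operator, and report ratios alongside pressures, across at least three frogs. Use midpoints only where currents saturate.
- Calibrate each site's transducer against a manometer and zero it daily.

Before writing, spend a day swapping pipettes on one oocyte batch to see whether the offset follows the maker. Imaging patch curvature is only worth the effort if you need absolute tension.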